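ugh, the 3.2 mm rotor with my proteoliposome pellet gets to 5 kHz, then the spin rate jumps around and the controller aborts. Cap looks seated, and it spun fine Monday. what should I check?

My best bet is that the pellet has shifted or lost water since Monday and unbalanced the rotor. A damaged cap or a fading tachometer mark comes next. Avoid further attempts until you've inspected it, since a crash can take the stator with it.

The quickest test is to spin a trusted rotor, such as your KBr or adamantane standard. If that also fails, go straight to step 4.

1. Inspect the rotor and cap under magnification. Look for nicked drive fins, a slight gap or tilt, and moisture at the joint. Replace a cap that is damaged or slides in easily, especially after a cold run. Retire the rotor if it has any chip or crack.

2. Wipe the outside with ethanol and redraw the tachometer mark with a crisp edge. A poor mark makes the controller chase false readings. If the displayed rate jumps while the pitch and drive pressure stay steady, suspect the mark or the optical fibre.

3. Rebalance the sample. Compare the weight with Monday's if you have it, since a loss suggests a leak. Thaw the pellet fully and centrifuge it down in the packing tool for a few minutes, ideally in a swinging bucket so that the surface ends up level. If that fails, repack in small portions, using a spacer or silicone plug to take up empty space and leaving room for the cap.

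4. If the standard misbehaves too, check the supply pressure, look for leaks or moisture in the gas lines, and confirm that nobody changed the probe profile on the controller. If you're cooling, warm up and dry the probe to clear any ice.

For the next attempt, spin up manually at room temperature, pausing at 2 to 3 kHz for a few minutes to let the pellet spread evenly. Then climb in 500 Hz steps, adjusting the bearing pressure within the probe's recommended range, and cool only once it is stable. If the standard still won't spin, or you see fresh scuffs on the rotor, have the facility manager inspect the stator.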